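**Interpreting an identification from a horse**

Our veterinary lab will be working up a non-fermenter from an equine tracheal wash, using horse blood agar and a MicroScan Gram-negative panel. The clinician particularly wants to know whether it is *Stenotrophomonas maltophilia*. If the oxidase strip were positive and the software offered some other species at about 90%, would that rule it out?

**Best answer:** The usual approach is to count the strip and the panel as two findings against *S. maltophilia*, but they aren't independent. The strip result is part of the biotype code, and a positive can be the sole reason another name appears. So you couldn't rule it out yet.

That misidentification is known from sheep blood agar with OxiSticks and LabPro 4.43. With your medium and strips, treat it as a possibility and check how known *S. maltophilia* isolates behave.

For the horse's isolate, keep the wells unchanged and look up the code with oxidase negative. If *S. maltophilia* appears, the answer hangs on your strip. Subculture it and test that fresh growth with your strip and another manufacturer's product together. Include controls, read blind at the specified times, and write down both results.

With two negatives, go by the oxidase-negative biotype, for which 85% or above is high probability. With one or two positives, request MALDI-TOF or sequencing and answer the clinician from that identification.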